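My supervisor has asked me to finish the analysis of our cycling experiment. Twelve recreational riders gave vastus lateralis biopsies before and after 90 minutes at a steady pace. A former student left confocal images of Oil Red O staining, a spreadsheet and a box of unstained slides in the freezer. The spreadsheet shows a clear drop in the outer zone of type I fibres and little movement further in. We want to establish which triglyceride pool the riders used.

The obvious move is to run paired tests on the spreadsheet and conclude that the outer pool was used. But Oil Red O can produce this very pattern when depletion is widespread. It overweights the periphery and misses many droplets, and a small p value cannot expose a bias shared by all the sections.

The unstained slides matter most, then. After fixation and labelling for fibre type and laminin, I will give them 20 minutes of BODIPY 493/503 in darkness, handling each rider's pair together. I will image by the next day, exciting at 488 nm. For at least 13 fibres per type per biopsy, I will compute 100 × stained area / region area at uniform thresholds, trying outer zones of 2 and 5 µm. Then I will test the region-by-time interaction.

If the centre also falls, the peripheral-only story goes. Support for BODIPY is still thin, so I would want electron microscopy for a strong claim. Meanwhile, the old images can support only the whole-fibre decline and a description of the staining.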